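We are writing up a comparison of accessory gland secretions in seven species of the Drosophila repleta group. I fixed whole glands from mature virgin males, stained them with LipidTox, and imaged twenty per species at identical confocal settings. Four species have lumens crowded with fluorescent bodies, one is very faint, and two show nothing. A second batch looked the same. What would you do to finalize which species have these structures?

Treat the faint species and both dark ones as unknown until you have stained opened glands. Dye must cross the gland wall, and identical processing can give different access in different species. Your second batch would reproduce any barrier, while the bright species validate only the reagents and microscope. How often this happens, and what forms the barrier, are not established, so test each of the three directly.

1. Keep an intact reference. Fix glands from mature virgin males for 20 minutes in 4% paraformaldehyde, then stain for an hour with LipidTox at 1:50 in PBS.

2. Inspect the lumen by bright-field and differential interference contrast (DIC), ideally in living glands too. Packed globules that fail to stain suggest poor access, although appearance cannot identify lipid.

3. Puncture or cut the epithelium of further glands, then stain as above. This step matters most, because it puts dye directly on the secretion. Verify in transmitted light that the contents remain, and image close to the opening. Open a bright species in parallel to confirm that the bodies withstand handling. Do not substitute detergents or solvents, which can extract lipid.

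4. Repeat on opened glands with LysoTracker Deep Red at 1:100 for an hour. It labels these structures without being lipid-specific, and checks for a failure peculiar to LipidTox.

5. Score a species present if luminal structures stain for neutral lipid in either preparation. Signal seen only after opening points to restricted access. Score it absent if exposed contents are negative with both dyes and DIC shows nothing like the bodies in your positives. Keep it unknown if the methods disagree.

6. Publish the intact, opened, DIC and second-dye observations for all three. Word any absence as "no detectable neutral lipid structures", since polar or finely dispersed lipid remains possible, and describe other material separately.

Your four clear positives can be scored now.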